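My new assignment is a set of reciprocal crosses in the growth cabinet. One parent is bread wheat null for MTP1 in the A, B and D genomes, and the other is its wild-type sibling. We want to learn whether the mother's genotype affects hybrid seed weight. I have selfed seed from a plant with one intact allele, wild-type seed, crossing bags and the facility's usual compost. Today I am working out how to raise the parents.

Both directions of this cross depend on keeping zinc very low. In normal compost, the null's nodes will let zinc flood the flowers, and I should expect it to fail as both father and mother. I might easily blame my emasculation technique. A leaner soil is tempting, but at half the zinc the plants look normal and still cannot self.

Finding parents comes first. Nulls may make up only a few percent of my packet, so for six I need to genotype at least 180 seedlings, early. I will save some single-allele plants too, since those seed happily in compost.

Then comes the essential move. I will wash the roots until no compost clings and set both parental types in equal volumes of perlite and sand. Three times a week, until the seed matures, they get feed with ZnSO₄ held at 0.005 µM.

For the rest of the bottle, my millimolar amounts are 5 KNO₃, 2 NaNO₃, 1.5 Ca(NO₃)₂, 1 MgSO₄, 0.5 KH₂PO₄ and 2.5 MES, adjusted to pH 5.8. My micromolar amounts are 25 FeEDTA, 5 KCl, 1 H₃BO₃, 0.6 MnCl₂, 0.2 CuCl₂ and 0.1 Na₂MoO₄.

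Just ahead of pollen shed, I will squash spare anthers in iodine. Black pollen from anthers of about 4 mm means I can start crossing. Pale pollen from anthers little over half that length suggests zinc is still too high. I cannot trust Alexander stain by itself, because half-filled dead pollen reddens too. If things look wrong, I will get anther zinc measured before touching the recipe, treating anything over about 230 mg/kg as the sterile range.

The rescue has had little testing and may differ in our variety. I will bag an intact ear on each parent to see whether nulls self as well as their siblings. My conclusions about seed weight will apply to this low-zinc regime.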